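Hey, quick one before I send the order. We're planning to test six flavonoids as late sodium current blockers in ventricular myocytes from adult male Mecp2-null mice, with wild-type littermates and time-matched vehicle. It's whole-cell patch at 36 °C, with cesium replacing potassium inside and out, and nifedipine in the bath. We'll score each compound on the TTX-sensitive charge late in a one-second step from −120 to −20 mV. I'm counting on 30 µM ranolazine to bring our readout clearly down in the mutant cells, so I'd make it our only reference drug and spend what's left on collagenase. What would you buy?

The main thing is whether ranolazine will block the current you actually integrate. Its half-blocking concentration for cardiac late sodium current is generally in the range of several to the low tens of micromolar, so 30 µM should give a substantial reduction. Holding at −120 mV favours resting channels, which bind it less well, but a one-second step to −20 mV gives block time to develop before your late window.

Could its other actions hide that reduction? Ranolazine also blocks potassium channels, which could spoil it as a control for action potential shortening. You are clamping voltage, though, with cesium suppressing potassium currents and nifedipine suppressing L-type calcium current, and TTX subtraction removes most of what remains. Those actions have little route into your score.

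Could the mutant current be resistant? Losing Mecp2 may change channel regulation, but it leaves the sequence of the drug binding site intact, so I have no good reason to expect that. Rundown at 36 °C could masquerade as block, but your time-matched vehicle covers it. Isolation will favour the hardier myocytes, which might narrow the genotype difference without making their late current insensitive. And TTX already tells you how much signal is available to inhibit, so a second reference blocker would add little.

I'm fairly confident you'll see a clear, though probably incomplete, reduction in the mutant cells. Assuming the TTX is already budgeted, I'd buy ranolazine as your only reference drug and spend the rest on collagenase.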